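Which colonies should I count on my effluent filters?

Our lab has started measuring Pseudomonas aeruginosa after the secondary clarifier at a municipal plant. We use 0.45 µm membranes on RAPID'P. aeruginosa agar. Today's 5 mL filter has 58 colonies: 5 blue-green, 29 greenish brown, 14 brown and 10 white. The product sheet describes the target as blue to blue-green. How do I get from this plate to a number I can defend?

Take all 48 coloured colonies as presumptive, then see which regrow directly on the same agar.

Colour makes the biggest difference. Most P. aeruginosa from effluent are brown-tinged, so the product sheet's rule misses the great majority. Most purely blue or green colonies belong to other species anyway.

Counting all 48 without confirmation would include many false positives, however. Some organisms grow on the membrane but fail on the medium itself, possibly because the filter shields them from selective agents, although the cause is unproven.

1. Incubate membranes at 41.5 °C for 21 ± 3 hours and use those with 10–80 colonies.
2. Mark every blue, green, brown or mixed colony.
3. Restreak each on fresh RAPID'P. aeruginosa agar with no membrane, up to eight per plate.
4. Incubate as before and keep streaks that grow with a target colour. Expect roughly a quarter to drop out, while nearly all true P. aeruginosa come back.
5. Calculate CFU per 100 mL as retained colonies × 100 / mL filtered. If you retained 36, that would be 720.
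6. Identify anything you intend to store by MALDI-TOF, since around a tenth of survivors may be other organisms.

These expectations have a narrow evidence base, so check them at your plant. On several membranes, streak every colony, including white ones, on non-selective agar in parallel and identify it. Tally true and false positives (TP, FP) and negatives (TN, FN), before and after restreaking. Sensitivity is TP/(TP+FN), specificity is TN/(TN+FP), and the false share of presumptives is FP/(TP+FP). You want a sharp drop in the false share with little change in sensitivity.

Leaving effluent membranes for a second day is unlikely to do better. Also verify the approach before changing temperature or medium, and do not expect it to help on mPA-C.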